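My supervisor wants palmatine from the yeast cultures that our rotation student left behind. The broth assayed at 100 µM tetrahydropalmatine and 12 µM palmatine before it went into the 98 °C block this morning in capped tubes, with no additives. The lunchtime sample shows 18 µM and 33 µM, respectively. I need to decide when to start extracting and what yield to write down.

Extracting today would waste material. The substrate vanishes at the first oxidation step, so the missing 61 µM is probably largely intermediates that become palmatine slowly. Heating for 36 hours instead of four can give about fourfold more product.

I will sample replicates at 12, 24, 36 and 48 hours and extract when palmatine stops rising beyond replicate error. My net yield will be (final palmatine − 12 µM)/100 µM. I have to measure it, since broths give anything from about a third to about 80%.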